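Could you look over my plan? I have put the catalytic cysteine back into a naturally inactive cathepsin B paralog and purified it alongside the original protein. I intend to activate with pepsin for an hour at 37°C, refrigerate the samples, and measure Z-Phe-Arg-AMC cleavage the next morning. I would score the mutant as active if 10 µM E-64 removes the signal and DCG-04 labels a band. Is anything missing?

That plan could discard a working enzyme. A restored paralog may digest itself long before morning, and because it retains other substitutions, it may cleave substrates while reacting poorly with E-64 and DCG-04. This behavior is thinly documented, so let your own time course and titration show whether it applies.

1. Treat mutant and original identically with pepsin beads at pH 4 and room temperature. Sample at 0, 1, 2, 5, 10, and 30 minutes.
2. Stop each sample with 10 µM pepstatin A, spin, and assay at once. Use the peak time thereafter.
3. Start with 70 nM enzyme, 25 µM substrate, and 2 mM DTT, and scan pH. Include blanks, a pepsin-only mock, and an active relative.
4. Score rescue when repeatable cleavage increases with processing and enzyme amount while the original and mock remain at background. Confirm with protein digestion in pepstatin.
5. Check by gel that the original matured and persisted, since a destroyed control proves nothing.

Then titrate E-64 from 0.01 to 100 µM, and report sensitivity as a separate property.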